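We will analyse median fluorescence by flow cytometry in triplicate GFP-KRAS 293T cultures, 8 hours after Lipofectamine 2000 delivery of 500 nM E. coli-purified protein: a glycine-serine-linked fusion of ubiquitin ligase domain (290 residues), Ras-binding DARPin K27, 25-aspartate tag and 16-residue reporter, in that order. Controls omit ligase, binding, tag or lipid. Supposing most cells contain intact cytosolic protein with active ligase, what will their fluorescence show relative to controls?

Let's start with intact protein and active ligase in most cells. We still need K27 to grip KRAS, so could the enzyme on one side or the aspartates on the other get in its way? A DARPin is a rigid, stable scaffold that binds through a face along its repeats, and it generally tolerates fusions at both ends. Our flexible linkers give it room, and cytosolic salt screens much of the tag's charge. With a nanomolar binder, we would probably need a very large affinity loss to abolish activity, particularly because each degrader can act repeatedly. Nothing here suggests that.

Once bound, the ligase ubiquitinates GFP-KRAS and the proteasome destroys it. Eight hours is a reasonable window, and because most cells received protein, the median should move.

So we expect clearly lower median fluorescence with the complete fusion plus lipid, with some signal left from new synthesis and poorly loaded cells. Without ligase, K27 binds but leaves GFP intact, and without binding, the ligase is not recruited. Without the anionic tag, lipid complexation is poor, and without lipid, little protein enters. All four controls should stay near untreated levels, with perhaps a small drop from residual delivery of the tagless protein.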